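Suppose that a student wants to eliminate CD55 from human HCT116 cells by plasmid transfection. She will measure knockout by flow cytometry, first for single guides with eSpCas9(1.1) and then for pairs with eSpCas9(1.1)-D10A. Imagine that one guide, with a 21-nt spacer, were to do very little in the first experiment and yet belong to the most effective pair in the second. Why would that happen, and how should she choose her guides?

Poor activity with a high-specificity nuclease does not disqualify a guide from paired nicking. With the matching D10A enzyme and a partner, a weak 21-nt guide can belong to the best pair, and even a 17-nt guide with no activity above background can contribute to knockout. The behavior is established at a few targets in human cell lines given plasmids, most broadly for eSpCas9(1.1). It should not be presumed for H840A nickases, other delivery methods or two weak guides together.

The cause is unsettled. One untested idea is that an unusual spacer chiefly hinders RuvC, the cutting domain that D10A already inactivates. Another possibility is that a strong partner makes up for the weak guide.

Either way, pairing only the best nuclease guides wastes useful candidates. The following procedure finds them, although its overall merit relative to that conventional strategy has not been measured.

1. Keep weak candidates with spacers of 17 to 21 nt, replacing those that are unexpressed or have no target or PAM.
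2. Match each, where possible, with a guide that cuts efficiently with the nuclease. The two should lie on opposite strands with their PAMs directed outward. Experience supports separations up to about 100 bp.
3. Use eSpCas9(1.1)-D10A where specificity matters, though it does not abolish off-target cutting. With a 17-nt guide, use Sniper-Cas9-D10A, which accepts the short spacer better at some cost in specificity with full-length guides.
4. Holding total DNA fixed, test the pair beside each single nick, the weak guide with nuclease, a non-targeting control and an established pair.
5. Accept the pair if it clearly surpasses both single nicks and the weak guide's nuclease result. This demonstrates rescue but does not distinguish the explanations.
6. Otherwise, try another partner, Sniper-Cas9-D10A or ordinary D10A, and then redesign. Should the established pair also fail, troubleshoot the assay first.

The student should rank all her pairs by CD55 loss with her intended nickase and use the leader, whatever its members scored alone.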